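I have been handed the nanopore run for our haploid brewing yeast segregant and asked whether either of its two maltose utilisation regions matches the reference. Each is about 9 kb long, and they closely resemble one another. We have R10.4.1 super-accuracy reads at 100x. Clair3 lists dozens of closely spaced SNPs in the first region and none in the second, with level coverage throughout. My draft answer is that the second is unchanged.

I cannot send that yet. In long, variant-rich repeats, even accurate reads can land on the wrong copy, diluting real alleles until Clair3 says nothing. Swapped reads can leave coverage level, too. I will count bases across both regions, looking for mixtures above single-copy noise. Above all, I need a consensus for each region from reads reaching well into its unique flanks. I will also run Medaka with the matching model, although evidence for its advantage is thin. Until those anchored reads agree with the reference, my answer is "unresolved."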